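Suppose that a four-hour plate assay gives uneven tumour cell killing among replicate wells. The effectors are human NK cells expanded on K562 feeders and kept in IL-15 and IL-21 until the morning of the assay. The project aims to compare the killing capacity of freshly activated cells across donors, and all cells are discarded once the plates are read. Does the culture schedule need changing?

Keep the schedule and examine the plating.

Cytokines until harvest are a concern when the cells are destined for NOG-IL-15 mice, especially irradiated ones. There they lead to a donor-dependent, temporary drop in body weight, which washing and 2–4 days without cytokines prevent. Anyone planning such a transfer should confirm that locally, because results differ between labs.

These cells end their use in a plate, so there is no recipient to protect. The project also calls for freshly activated effectors, and resting would change the state being measured. Moreover, replicate wells share one culture history, which therefore does not explain the scatter among them.

Count viable effectors and targets, break up clumps gently, and remix each suspension often while dispensing. Check pipette calibration, remove bubbles before reading, and fill the outer wells with buffer if the variation follows the plate edge. Include spontaneous and maximum lysis controls on each plate. Then repeat the assay with cells maintained in IL-15 and IL-21 up to harvest, as before.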